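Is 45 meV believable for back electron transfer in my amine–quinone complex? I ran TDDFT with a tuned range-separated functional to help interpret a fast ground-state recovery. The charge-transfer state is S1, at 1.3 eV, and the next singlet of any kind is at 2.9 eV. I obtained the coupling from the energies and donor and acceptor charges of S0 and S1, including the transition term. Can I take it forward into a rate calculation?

Yes, go ahead with your two-state fragment charge difference value.

A number that size deserves suspicion when the charge-transfer state sits within a few tenths of an electronvolt of local excitations. Mixing then pollutes the off-diagonal charge difference, and the large ground-state gap amplifies the damage. Recombination couplings can be inflated 30- to 100-fold despite respectable charge-transfer purity, while separation couplings stay within roughly a factor of three. That calls for treating all the states together.

Your next singlet, however, is 1.6 eV above S1. Neither state has a close neighbor to mix with, so the usual expression applies:

|V| = |ΔE Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Here ΔE is 1.3 eV and Δq is donor charge minus acceptor charge. Put V into a Marcus–Levich–Jortner rate, assuming weak coupling and localized states, and get the driving force from relaxed geometries with state-specific solvation.

Experience of when pairwise values fail differs between groups, so see how your rate compares with the recovery you measured.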